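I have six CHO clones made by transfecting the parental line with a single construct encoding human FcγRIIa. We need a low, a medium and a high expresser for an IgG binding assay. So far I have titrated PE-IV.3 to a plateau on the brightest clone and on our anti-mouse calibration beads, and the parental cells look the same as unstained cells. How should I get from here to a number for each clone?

Use the ordinary bead calibration with IV.3 alone. Extra precautions are needed when cells also carry human FcγRIIb, because IV.3 at saturation can bind that receptor too. Such cells are pre-blocked with aglycosylated 2B6 in each tube. Your hamster cells received only FcγRIIa, so there is no human FcγRIIb to inflate the count, and 2B6 is unnecessary.

Harvest all six clones in the same way and keep them cold. Stain them for about 20 minutes at the concentration that saturated both your brightest clone and the beads, then wash. Run freshly stained beads in the same session, and fit a line to log capacity against log fluorescence. Convert each clone's median signal, then subtract the converted value of its tube without IV.3.

Pick your three clones from those values, labeling them as antibody-binding sites, since one antibody may occupy two receptors. Keep the parental line as your specificity check. Reports of the FcγRIIb cross-reaction are inconsistent, so test IV.3 with and without 2B6 if you ever make a line expressing both receptors.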